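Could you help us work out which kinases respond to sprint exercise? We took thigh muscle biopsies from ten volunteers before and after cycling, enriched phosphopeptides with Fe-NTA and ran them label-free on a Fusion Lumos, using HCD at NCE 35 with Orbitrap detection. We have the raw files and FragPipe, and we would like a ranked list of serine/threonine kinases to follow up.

Your ranking depends on how many substrates you identify, so settle the search first. At NCE 35, most phosphates detach during fragmentation. The usual variable modification search expects them to stay and therefore misses spectra. Search phosphate solely as labile offsets, even for multiply phosphorylated peptides. Keeping variable phosphate alongside the offsets is likely to cost you a tenth or more of your matches.

In MSFragger, remove variable phosphate and select labile mode. Allow offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Use delta mass localization, a −18.01056 fragment remainder and neutral loss removal, with no diagnostic or peptide remainder ions. Report shifts as variable modifications and filter to 1% FDR after Percolator.

Next, assign sites with PTMProphet in lability mode, leaving out the phosphoric acid loss because water loss imitates it. Quantify confidently localized sites, calculate each volunteer's normalized changes and run kinase-substrate enrichment. Expect a smaller gain in sites than in spectra, and report how many substrates support each kinase.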